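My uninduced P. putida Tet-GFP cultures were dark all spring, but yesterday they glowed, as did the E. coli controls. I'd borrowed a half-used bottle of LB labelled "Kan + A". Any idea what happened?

My bet is that the "A" stands for anhydrotetracycline (aTc), so your uninduced cultures were induced. It is routinely added to media for Tet systems and works at tens of ng/mL. Two species lighting up on the same day points to something they shared, and the bottle is what changed. Ampicillin is the other natural reading, but it would not induce Tet, and it would have stopped your E. coli growing unless they are resistant.

Ask the owner what is in it, and set the bottle aside in the dark, since aTc degrades in light. Then split one dark starter culture between your own fresh LB with kanamycin, the same with your usual aTc dose, and the borrowed medium. Include uninoculated medium and a strain without GFP in both broths. Read fluorescence per OD after four to six hours, or leave them overnight. If only the borrowed medium and your deliberately induced tube glow, you have your answer.

If the uninoculated broth or the strain without GFP is just as bright, you are seeing background. LB fluoresces, and P. putida can make fluorescent pyoverdine, although that would not explain the E. coli. Spin the cells down and resuspend them in PBS, because GFP stays with the pellet. If cells glow in fresh LB as well, check for a changed gain or exposure, then for aTc in a shared stock such as the kanamycin, and restreak from the freezer. Repressor mutations arising in both species at once are not worth chasing.

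Your strains are very likely fine. Restart from glycerol stocks or an older plate, since GFP is stable and cells passaged from yesterday's cultures will stay green for several generations. Discard the uninduced baselines from that run, along with any dose response made in that bottle, and check whether you used it for plates or starters too.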